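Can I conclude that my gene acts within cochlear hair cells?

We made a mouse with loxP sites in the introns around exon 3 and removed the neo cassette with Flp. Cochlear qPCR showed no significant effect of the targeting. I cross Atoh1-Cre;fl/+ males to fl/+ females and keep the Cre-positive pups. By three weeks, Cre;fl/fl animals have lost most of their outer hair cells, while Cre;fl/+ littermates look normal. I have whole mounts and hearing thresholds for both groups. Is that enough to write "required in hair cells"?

You first need to examine the fl/fl pups that lack Cre. Your mutants carry two engineered alleles in every cell, whereas your controls keep a wild-type copy. If the insertions damage the gene, you would get this result even if Cre did nothing.

A floxed allele can be nearly null despite intronic sites, cassette removal and unremarkable qPCR. Introns can hold regulatory or RNA-processing elements, and a short amplicon does not demonstrate protein production. How often this happens is uncertain, so test your line:

1. Intercross fl/+ mice without Cre and compare the homozygote count with the expected 25%. If they are scarce at weaning, genotype embryos.
2. Count hair cells and test hearing at matched ages in wild-type or fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl mice. The third group matters most.
3. Detect transcript and protein on adjacent sections before the cells die, checking that your antibody does not recognize paralogs. Transcript without protein in Cre-negative homozygotes points to a defective allele. Transcript loss after Cre confirms recombination, but does not show that it killed the cells.
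4. Inspect Cre-negative homozygotes for known null phenotypes in other organs, which would support widespread loss of function.

If Cre-negative homozygotes have normal protein and cochleae, you can claim a requirement in the recombined lineage. Map it with a reporter, since Atoh1-Cre also acts outside hair cells.

If they are partly affected, report the hypomorphic background and attribute only the extra loss to local deletion.

If they match your mutants, report a constitutive hypomorph. The gene is then needed to keep hair cells, but where it acts is unproven, even if hair cells express it. The line remains useful for loss-of-function work, while locating the requirement will take a better allele or tissue-specific rescue.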